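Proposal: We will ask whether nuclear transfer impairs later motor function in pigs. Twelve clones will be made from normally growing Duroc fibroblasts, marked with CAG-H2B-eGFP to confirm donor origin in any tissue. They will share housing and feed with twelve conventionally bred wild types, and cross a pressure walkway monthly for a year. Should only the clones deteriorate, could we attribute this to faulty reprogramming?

Review: The identifying tag is treated as inert, although it amounts to continuous, high-level production of a chromatin component. Adding that much of something cells depend on is an intervention in its own right, and good growth in a dish cannot exclude effects that take months in a body.

Every clone receives this second intervention, and no control does. Moreover, pigs with CAG-H2B-eGFP can develop tremor, lameness and severe neurodegeneration at three to five months after an unremarkable start. The disease also appears in their offspring, which argues against cloning as its source. Too much fusion protein is the probable cause. The design could thus charge reprogramming with a defect brought in by the label.

The CAG construct should be removed. If labelled chromatin is required, insert IRES-H2B-eGFP into the 3′ untranslated region of one ACTB allele, with no added promoter, and confirm that the other allele remains wild type. Brightness falls by about half, nuclei remain easy to identify, and the animals can mature and breed in good health. Then use naturally bred heterozygous carriers as controls, so that both groups bear the same reporter.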